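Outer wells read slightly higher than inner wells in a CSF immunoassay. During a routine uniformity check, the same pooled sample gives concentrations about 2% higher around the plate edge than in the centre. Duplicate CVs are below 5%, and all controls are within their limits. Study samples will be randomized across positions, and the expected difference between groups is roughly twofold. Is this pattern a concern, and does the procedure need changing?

No, this is not a concern, and the procedure does not need changing. A 2% edge difference is within the ordinary variation of a plate immunoassay and is tiny beside a twofold difference between groups. Your duplicates and controls show that the assay is performing well. Because samples will be randomized across positions, the effect will add a negligible amount of noise without systematically favouring either group. Even if one group sat entirely on the edge, a true ratio of 2.00 would only become about 1.96 or 2.04.

Small patterns like this usually arise because outer wells change temperature faster or lose slightly more liquid to evaporation. The usual habits are enough to keep them small: bring the plate and reagents to room temperature for about 30 minutes, press the seal down firmly around the rim, avoid stacking plates, and keep incubation times consistent.

I would use the whole plate and apply no positional correction. Leaving the perimeter empty costs 36 of 96 wells, and the extra plates would probably introduce more variation than you removed. If the study spans several plates, balance the groups across them, keep repeat samples from the same participant together, and use one kit lot if you can. Run a fresh aliquot of the same pool on every plate, and save the plate maps with the results.

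Record the uniformity check as acceptable and go ahead with the study samples. It would only be worth revisiting if the edge difference grew towards 10% or controls began to fail, in which case check sealing, incubation temperature and the plate washer first.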